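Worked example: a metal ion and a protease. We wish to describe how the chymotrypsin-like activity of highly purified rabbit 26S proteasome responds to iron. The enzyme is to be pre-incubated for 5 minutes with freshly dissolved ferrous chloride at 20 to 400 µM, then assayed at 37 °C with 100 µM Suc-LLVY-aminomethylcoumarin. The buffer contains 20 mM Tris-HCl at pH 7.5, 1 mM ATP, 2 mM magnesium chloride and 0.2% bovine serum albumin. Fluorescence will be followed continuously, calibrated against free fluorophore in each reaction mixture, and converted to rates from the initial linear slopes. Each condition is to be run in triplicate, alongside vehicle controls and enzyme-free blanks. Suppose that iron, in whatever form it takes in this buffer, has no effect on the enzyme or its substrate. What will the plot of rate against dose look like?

The plot will be a horizontal line, with rates from 20 to 400 µM iron matching the vehicle control within the scatter of the triplicates.

We might wonder whether iron could imitate inhibition optically. In aerated buffer at pH 7.5, ferrous iron oxidises to ferric species that absorb near-ultraviolet light, where aminomethylcoumarin is excited. The raw fluorescence slopes may therefore fall as the dose rises. However, we calibrate with free fluorophore in each reaction mixture, so the standard is dimmed by the same factor as the product. If a mixture loses 20% of its signal, both the reaction slope and the fluorescence per picomole fall by 20%, and their ratio is unchanged. The pre-incubation and the use of initial linear slopes leave little room for that factor to drift during measurement, while the enzyme-free blanks account for background changes.

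Since iron affects neither enzyme nor substrate, product forms equally fast in every mixture, and the calibrated activity will be about 100% of control at every dose.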